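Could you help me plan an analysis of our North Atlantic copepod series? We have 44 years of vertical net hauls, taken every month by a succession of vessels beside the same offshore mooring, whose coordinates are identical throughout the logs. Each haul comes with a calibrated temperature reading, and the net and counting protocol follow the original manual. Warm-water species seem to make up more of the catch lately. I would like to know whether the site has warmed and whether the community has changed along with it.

Most people would begin by regressing temperature and community composition on month and year, and that is the right approach for your series.

Long ship-based records need more care when the routes move. In open-ocean provinces, a gradual shift toward colder water can cancel or reverse the entire warming signal, even with latitude and month in the model. One then fits the same temperature model to the sampled cells and the full regional grid before assuming that the samples experienced warming. Your hauls all come from one mooring, so the drift in position is zero, whichever vessel did the work. You can go straight ahead.

1. Fit temperature = month effect + b × year + error to your readings. Report b with an interval that allows for correlation between successive months.
2. Model the warm-water share of the catch against month and year, using a model suited to proportions.
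3. Plot both seasonally adjusted series, and see whether unusually warm years also have more warm-water copepods after detrending.

Describe the outcome as change at your site, and any link with temperature as an association.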